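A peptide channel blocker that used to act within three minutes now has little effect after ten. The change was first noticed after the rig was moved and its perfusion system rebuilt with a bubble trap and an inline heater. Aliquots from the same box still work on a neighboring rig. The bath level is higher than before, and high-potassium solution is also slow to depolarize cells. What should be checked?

Check the solution exchange first. High potassium is slow too, and the aliquots work next door, so the likeliest cause is extra volume in the bubble trap, heater and deeper bath.

Switch to dye and time its arrival at the inlet, then its filling and clearing of the chamber. Late arrival implicates the line, while prompt arrival with slow filling implicates the bath. Compare with the neighboring rig.

- Measure flow by collecting it for a minute, since the new components may have added resistance. About 2 to 3 ml/min is typical for slices.
- Lower the suction outlet to restore the old bath level, and position it opposite the inlet so solution crosses the preparation. Near-complete exchange takes at least three bath volumes.
- Reduce the liquid in the bubble trap, which acts as a mixing chamber, and shorten the tubing. Bypass the trap and heater in turn to find the delay.

If potassium acts quickly again but the peptide remains weak, suspect adsorption to the new plastic. Add 0.1 mg/ml BSA and replace silicone with PTFE where possible. Also check that the heater isn't overheating the solution.

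To keep recording meanwhile, feed the blocker through a short line joining just before the chamber, or apply it locally from a pipette.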